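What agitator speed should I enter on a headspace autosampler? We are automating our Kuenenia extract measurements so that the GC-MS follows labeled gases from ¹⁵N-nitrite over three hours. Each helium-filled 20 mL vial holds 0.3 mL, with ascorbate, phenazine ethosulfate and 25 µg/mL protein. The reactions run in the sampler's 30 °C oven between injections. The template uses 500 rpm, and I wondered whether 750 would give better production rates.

Turn the agitator off. Headspace templates are designed to equilibrate finished samples, whereas your vials contain working enzyme. Shaking has been observed to reduce nitrite turnover by Kuenenia extract, and an autosampler poses the same risk as a bench shaker.

You also have little to gain. Your extract converts roughly 1 µM nitrite per minute, and NO should leave such shallow liquid by diffusion within minutes. Keep the generous headspace, which probably helps by drawing off inhibitory NO.

Program a dark, stationary incubation at 30 °C, disable any mixing before injections, and spread the injections over your three hours. Since NO can be reduced further, calculate turnover in moles as NO + 2 × N₂O + 2 × N₂. Include dissolved gas using Henry's law, subtract enzyme-free blanks and check the total against nitrite loss.

Support for the shaking effect is thin, with no known mechanism or safe speed. To test your instrument, run matched replicates with the agitator on and off, each with its own blanks. Leave it off unless it clearly improves the corrected rate.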